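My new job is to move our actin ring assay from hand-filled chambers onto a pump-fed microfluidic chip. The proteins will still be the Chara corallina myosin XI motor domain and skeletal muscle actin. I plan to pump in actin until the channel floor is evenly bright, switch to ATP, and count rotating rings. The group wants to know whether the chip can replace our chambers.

Filling until the floor is bright is the natural approach, but it risks overloading the surface. In ordinary chambers, surplus actin promotes streams, and rings become scarcer and take two to three times longer. I could wrongly blame the chip.

I'll begin with 2.4 µM actin. Pumping may deposit a different amount, so I'll measure density as the tracer count divided by both area and labelled fraction, and adjust towards 15 filaments/µm². I'll look for rings ten minutes after ATP arrives, and respond to lasting streams by delivering less actin before judging the chip.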